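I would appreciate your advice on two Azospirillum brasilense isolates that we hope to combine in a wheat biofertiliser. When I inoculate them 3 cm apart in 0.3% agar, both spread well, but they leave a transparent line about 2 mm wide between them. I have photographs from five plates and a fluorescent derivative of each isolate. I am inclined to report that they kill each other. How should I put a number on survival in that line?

Lines like this appear wherever cell density stays below what the eye can detect in agar, and that limit can be surprisingly high. With Bradyrhizobium diazoefficiens, an apparently empty gap can contain about 10⁸ CFU/ml, and clear agar 4 mm outside a colony about 10⁷. Assuming broth-like visibility and a steep exponential decline can underestimate the latter 100-fold. Those numbers are not established for Azospirillum, so count yours across a wide range.

Sample outer clear agar first, then the line, the edges and the centres, using fresh tips. Include an uninoculated plate as the blank. Suspend 100 µl of each sample in 900 µl of diluent, vortex for 30 seconds, shake for 10 minutes and vortex once more. Plate 20 µl drops in triplicate at overall dilutions of 10⁻² to 10⁻⁶, reaching 10⁻⁸ for turbid samples. Calculate CFU/ml as colonies/(0.02 × overall dilution).

Check high counts by imaging your fluorescent derivatives within the line. Before reporting killing, perform live/dead staining and transfer agar from the line to fresh medium. The cells may be alive with their growth and swimming suppressed.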